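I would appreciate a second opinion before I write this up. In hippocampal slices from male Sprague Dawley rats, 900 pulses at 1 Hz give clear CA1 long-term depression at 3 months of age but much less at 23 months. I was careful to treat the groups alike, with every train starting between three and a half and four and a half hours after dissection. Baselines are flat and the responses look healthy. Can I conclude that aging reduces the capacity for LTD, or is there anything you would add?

Data like yours can arise when two groups are heading towards a similar plateau at different speeds. LTD builds up over hours after slicing, more slowly in old tissue, so around four hours aged slices may show half the adult effect or less. Matching the times cannot remove that lag, and flat baselines do not reveal it.

Add recordings with trains starting 5–7 hours after dissection, balanced across ages. Hold the slices at 28–30°C, record at 25–28°C, and keep calcium/magnesium above 1.5. Measure LTD as 100 × (1 − slope at 30–40 minutes post-train / baseline slope), and confirm that 80 µM D-APV blocks it.

That window rests on one laboratory's work, so include some earlier and later slices and plot each age against elapsed time to see that both have flattened. Test the age-by-time interaction, nesting slices within animals.

A gap that persists at plateau supports reduced capacity, while one that closes points to slower emergence. Report your existing window separately either way, because we do not know which better reflects the intact brain.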